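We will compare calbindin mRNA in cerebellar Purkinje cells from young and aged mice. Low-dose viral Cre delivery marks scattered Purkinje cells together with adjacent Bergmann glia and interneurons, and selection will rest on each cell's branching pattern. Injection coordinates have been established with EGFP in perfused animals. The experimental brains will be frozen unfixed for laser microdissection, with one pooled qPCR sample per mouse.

**Reporter.** Experimental animals will receive Cre-dependent ChR2-YFP, with no intervening 2A or IRES, titrated to label about 10% of cells. Free EGFP is lost as thawed sections dry, whereas YFP joined to this multipass channel continues to outline cell bodies and dendrites. Fresh embedding and keeping sections frozen until rapid dehydration can preserve EGFP in somata, but that handling is untested for dendrites.

**Feasibility.** Fusion retention is unverified in cerebellum. Collection will begin only after fully processed, unfixed pilot sections show recognizable branches on our instrument.

**Sampling.** Sections of 10–12 µm will receive five minutes of air-drying, 30 seconds each in 75%, 95% and 100% ethanol, and one minute in xylene. We will immediately select cells at about 40×, lyse batches within about an hour, and combine 100–300 somata per column for extraction and low-input amplification.

**Validation.** Before comparing ages, we will check Purkinje and glial markers and look for roughly tenfold reporter enrichment over unlabeled neighbors. Both ages will carry the same construct, since the channel could influence expression.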